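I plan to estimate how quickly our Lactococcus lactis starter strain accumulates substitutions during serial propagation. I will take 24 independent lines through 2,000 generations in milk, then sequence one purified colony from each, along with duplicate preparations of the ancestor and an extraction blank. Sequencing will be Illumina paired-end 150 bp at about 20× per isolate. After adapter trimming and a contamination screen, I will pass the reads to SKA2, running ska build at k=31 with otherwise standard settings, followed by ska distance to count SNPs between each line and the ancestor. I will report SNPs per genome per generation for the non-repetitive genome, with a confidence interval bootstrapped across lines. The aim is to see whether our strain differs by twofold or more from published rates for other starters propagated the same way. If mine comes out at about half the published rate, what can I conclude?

Half the published rate is also what I would see if I missed half the substitutions, so the conclusion depends on how many SKA2 recovers from these reads. My ancestor duplicates and blank address false positives and contamination. Neither tells me whether a real mutation would be counted.

Twentyfold coverage sounds comfortable, but a 150 base read contains only 120 windows of length 31, so I have about 16-fold k-mer coverage before trimming and errors. As I understand the defaults, a k-mer must appear five times, and strict filtering requires Q20 throughout it. If 3% of bases fell below that, scattered independently, only about 40% of windows would survive. Coverage would be near six, and roughly a quarter of sites would miss the count threshold. Excellent reads would lose very little, while a thinner library could lose half. A missing k-mer contributes no SNP, so the error pushes my rate down without any obvious failure.

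Could something else do the same? Split k-mers miss substitutions within 15 bases of one another, but with a handful per genome those should be rare. Repeats are excluded by my definition, and should be too small a share to explain a twofold gap. One colony per line is a fair sample of accumulated substitutions, and matching propagation makes selection broadly comparable. The bootstrap captures variation among my 24 lines, but a loss shared by all of them just shifts the whole interval.

Recovery can be measured without more sequencing. I can put a few thousand well spaced artificial substitutions into the non-repetitive part of the ancestor assembly, then compare each line's real reads against it with identical settings. Every line should differ at every planted site, so the fraction found estimates its sensitivity. Counting only sites also recovered from the ancestor's reads as successes includes losses on that side.

As planned, then, I could not conclude that the strain accumulates substitutions more slowly. I am sure of the direction of this bias, but not its size. I will measure recovery, correct each line's count and bootstrap the corrected rates. An interval excluding the published rate would support a slower strain, but claiming at least twofold would need the whole interval at or below half.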